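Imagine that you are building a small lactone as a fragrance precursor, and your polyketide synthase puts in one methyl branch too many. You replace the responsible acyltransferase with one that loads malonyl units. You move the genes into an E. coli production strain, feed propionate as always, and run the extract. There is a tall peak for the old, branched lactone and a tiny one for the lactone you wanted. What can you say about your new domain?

You can say very little yet, because an enzyme chooses from what the cell provides. Write this down: desmethyl over methyl is approximately selectivity times malonyl-CoA over methylmalonyl-CoA. Suppose, purely for the arithmetic, that your module prefers malonyl tenfold but meets two hundred times more methylmalonyl. You get twenty to one in the wrong direction. Propionate feeding invites such an imbalance, since E. coli keeps malonyl-CoA low and spends it on fatty acids.

So you change the supply. You install MatC to bring malonate in and MatB to attach it to coenzyme A. At induction you feed 20 mM neutralized malonate along with 20 mM propionate, and then you allow six days at 18 °C. Run all four combinations, with and without the genes and with and without malonate, and measure both titres.

Judge the domain where it had both additions. The ratio can jump by two orders of magnitude, though we cannot promise that for every domain. If yours stays put, check that malonyl-CoA went up, and only then question the protein.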